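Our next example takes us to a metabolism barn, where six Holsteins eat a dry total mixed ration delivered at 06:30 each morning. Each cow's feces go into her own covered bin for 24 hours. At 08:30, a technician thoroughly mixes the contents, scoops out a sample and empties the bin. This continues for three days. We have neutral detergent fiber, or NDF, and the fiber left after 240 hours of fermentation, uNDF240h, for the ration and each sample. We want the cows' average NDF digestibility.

Most of you would go straight to the marker equation and average the results. Before we do, consider when that can mislead us.

With one morning delivery of a dry ration, the uNDF240h in freshly passed feces tends to be lowest in the first four hours and near its peak at twelve. A grab sample at 08:30 would probably understate digestibility. For grab samples, we would prefer hour eight, or the average of hours twelve and twenty-four.

Now look at what the technician is scooping. That bin holds an entire day's feces, well mixed. The highs and lows are already there, in the proportions the cow produced them. The time on the label only tells us when the bin was emptied.

So your first instinct is right. Take the concentrations on a dry matter basis and calculate digestibility as 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)]. Average the three days for each cow, and then average the six cows. The schedule can stay as it is, and the result needs no allowance for sampling hour.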